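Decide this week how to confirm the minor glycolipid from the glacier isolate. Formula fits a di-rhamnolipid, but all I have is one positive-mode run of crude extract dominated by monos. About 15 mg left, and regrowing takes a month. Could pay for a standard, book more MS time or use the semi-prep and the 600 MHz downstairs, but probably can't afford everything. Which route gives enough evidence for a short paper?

First overlay the ion chromatograms of your candidate and the mono with the same chains. Monos can give weak di ions with the correct formula, probably by gaining rhamnose in the source. A real di normally elutes earlier on C18, so a shared apex and shape suggest an artifact. In that case, buy the standard to check that your gradient resolves the pair, and see whether pure mono generates the ion.

If it has its own peak, I'd spend the money on the semi-prep and the 600, after one short MS session to check there is enough to isolate. A formula alone won't carry a paper, and a standard only identifies that same known congener.

- Run about 0.1 mg in negative mode on C18 with targeted MS/MS. Look for the deprotonated molecule at its own retention time, with sugar and hydroxy fatty acid fragments. This excludes a misassigned adduct and suggests the chain lengths.
- Estimate abundance against the monos, ideally by ELSD or CAD. At 3% of the extract you have 450 micrograms before losses, and you want roughly 200 to 500 for 2D work on a cryoprobe.
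- Keep 2 mg back and fractionate the rest on C18, using about 40 to 100% acetonitrile with 0.1% formic acid. Collect by time and check by MS, since UV absorption is poor. Dry promptly without heat.
- Record proton, COSY, TOCSY, HSQC and HMBC spectra in deuterated methanol in a 3 mm or smaller tube to establish the sugars and linkages. A di gives two anomeric HSQC correlations.

If you expect under about 100 micrograms, buy the standard instead. Matching retention, co-injection and MS/MS usually suffice for reporting a known compound from a new source, but a new structure needs NMR. Start regrowing today either way, with an uninoculated medium control.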